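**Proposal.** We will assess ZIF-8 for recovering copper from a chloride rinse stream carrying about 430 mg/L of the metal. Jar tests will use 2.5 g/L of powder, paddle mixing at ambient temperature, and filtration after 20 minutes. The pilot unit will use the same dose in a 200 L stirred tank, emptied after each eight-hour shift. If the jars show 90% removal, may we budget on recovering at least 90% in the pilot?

**Review.** A brief exposure is being used to guarantee the outcome of one twenty-four times as long. Extra time is a safety margin only while the collector remains what it was. If the liquid degrades it, the same hours become an opportunity for the collected material to escape.

The jars would catch ZIF-8 near its peak, while the tank would leave it soaking long afterwards. The budget could therefore count copper that actually leaves with the effluent.

The inference should not be made. In copper chloride at about this ratio, ZIF-8 can surrender a fifth to a quarter of its early uptake within two hours, which would bring 90% recovery down to around 70%. Weak binding and loss of the framework are the probable causes. Experience varies between laboratories, and a real rinse may behave differently, so extend the jar tests in the actual stream. Sample at 10, 20, 30, 60, 90 and 120 minutes, then at 6, 8 and 24 hours, filtering at once. Report any peak as temporary, and base the budget on the eight-hour value.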